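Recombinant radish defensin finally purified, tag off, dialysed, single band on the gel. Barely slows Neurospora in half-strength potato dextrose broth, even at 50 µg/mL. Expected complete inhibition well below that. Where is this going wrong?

Misfolding is my best bet. Radish defensins need four correct disulfides, and scrambled forms can still give one clean band, especially after E. coli expression. Run reducing and nonreducing lanes to look for oligomers, then get an intact mass and analytical reverse-phase trace. Fully oxidised peptide is 8 Da lighter than reduced, though scrambled isomers share that mass and often show up as extra peaks.

To refold, reduce and desalt it, then try 0.1 mg/mL in 0.1 M Tris, pH 8, with 1 mM reduced and 0.2 mM oxidised glutathione for one to two days. Purify and assay each peak. If that fails, switch to secretion from Pichia.

Next, you may have less peptide than you think, because it's under 6 kDa and can escape or stick during dialysis. Remeasure the final stock and use 1 kDa tubing. Salt carryover also suppresses activity, particularly calcium and magnesium, so exchange into water. That's the quickest thing to try: compare desalted and current material against about 20,000 fresh conidia/mL, ideally alongside a known active defensin.

Finally, check the mass against your construct for clipping or leftover tag residues. The native peptide starts with pyroglutamate, so if folding and assay conditions check out, remake it without any N-terminal extension.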